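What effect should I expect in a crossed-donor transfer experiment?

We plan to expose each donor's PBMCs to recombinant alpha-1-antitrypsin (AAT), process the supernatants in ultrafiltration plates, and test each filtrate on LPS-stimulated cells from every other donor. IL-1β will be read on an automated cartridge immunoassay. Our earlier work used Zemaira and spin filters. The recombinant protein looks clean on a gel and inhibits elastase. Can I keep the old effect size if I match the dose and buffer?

Only consider keeping it once you have measured free thiols. Suppression in this assay follows the state of Cys232, AAT's only cysteine, which is often capped by a disulfide. A reducing step during purification, as used for Zemaira, is expected to free it. Neither a gel nor an elastase assay tells you whether it is free. If your protein is thiol-poor, as Prolastin is and recombinant material can be, plan on roughly zero effect. Ignore rankings from ATP-triggered release, where the order flips and oxidized AAT is active.

1. Ask the supplier about reducing steps. After buffer exchange, assay every lot with a fluorimetric thiol reagent. Thiols per molecule equal blank-corrected thiol molarity divided by AAT molarity, and 4 mg/ml is about 77 µM. Run your active Zemaira alongside, as there is no validated threshold.
2. To locate a difference, alkylate with iodoacetamide, digest with trypsin, and compare alkylated Cys232 peptides by mass spectrometry. Omit the customary reduction, which would erase the difference.
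3. Treat PBMCs with 4 mg/ml AAT for 30 minutes. Leave out serum, which brings its own AAT and antioxidants. Filter at 3 kDa and read filtrate thiols immediately.
4. Give fresh PBMCs each filtrate plus 1 µg/ml LPS for six hours, comparing products within each donor pairing. Include filtrates from untreated cells, from cells given oxidized AAT, and from AAT without cells. All should be inactive, and activity in the last suggests product carryover.
5. Read secreted IL-1β. Its mRNA, TNF, IL-6 and IL-8 are not expected to move.
6. Size the full design from a pilot of the intended lot. If it is inactive, obtain thiol-rich material and retain the recombinant protein as a comparator.

The evidence is thin and the mediator is unknown. You can test causality by selectively blocking the thiol in Zemaira, or by reducing inactive protein, removing the reductant and retesting it.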